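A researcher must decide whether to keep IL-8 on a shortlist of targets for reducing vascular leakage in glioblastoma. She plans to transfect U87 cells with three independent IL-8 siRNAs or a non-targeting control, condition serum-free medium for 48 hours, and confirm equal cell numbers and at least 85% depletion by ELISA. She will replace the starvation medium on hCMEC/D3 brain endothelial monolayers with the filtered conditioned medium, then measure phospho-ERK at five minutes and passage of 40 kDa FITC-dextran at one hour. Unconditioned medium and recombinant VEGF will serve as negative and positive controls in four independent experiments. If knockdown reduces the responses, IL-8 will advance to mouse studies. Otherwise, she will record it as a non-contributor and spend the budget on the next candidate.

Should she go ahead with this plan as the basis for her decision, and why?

Medium conditioned by U87 cells for 48 hours contains much more than IL-8. These cells also secrete abundant VEGF and other factors that activate ERK and loosen endothelial junctions, and those should remain after knockdown and pass through the filter. If they already drive the monolayer to its maximum response, removing IL-8 will change little, even if IL-8 is quite capable of causing leakage.

The IL-8 left behind matters too. An 85% reduction sounds decisive, but receptors respond to concentration. If the starting level is high, the remaining 15% may still give most of the effect. Using the medium undiluted makes both problems more likely, and either could produce the result she intends to record as no contribution.

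Her controls address different problems. Three independent siRNAs make a shared off-target effect unlikely, and equal cell numbers rule out simply having fewer secreting cells. Changing the medium can itself activate ERK within five minutes, but unconditioned medium will reveal that. Recombinant VEGF shows that the monolayer can respond, yet it does not show that the response to conditioned medium would fall if one stimulus were removed. Four experiments improve precision without lifting a ceiling.

The two possible outcomes therefore carry unequal weight. Reduced dextran passage with all three siRNAs would be reasonable grounds for advancing IL-8. No reduction could mean either that IL-8 matters little or that the assay is saturated. We cannot know beforehand whether saturation will occur, but it is a substantial risk, and we can be confident that the present design would not distinguish these explanations.

She should revise the plan before using it to decide. She should first dilute the control conditioned medium in series, find a concentration that gives a clear but roughly half-maximal increase in leakage, and compare all the knockdown media at that dilution. As one precaution, she should add recombinant IL-8 back to knockdown medium at the control level, to confirm that any lost activity returns. A reduction that is rescued would justify the mouse studies. No reduction under these conditions would justify moving the budget, with IL-8 recorded as having no detectable contribution in this model.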